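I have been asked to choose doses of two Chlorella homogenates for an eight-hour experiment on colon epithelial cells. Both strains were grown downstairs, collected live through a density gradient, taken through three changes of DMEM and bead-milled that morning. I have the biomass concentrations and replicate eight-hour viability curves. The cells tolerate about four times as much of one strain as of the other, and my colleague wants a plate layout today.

My first question is whether these curves describe the algae or something that came along with them. With a dried powder milled straight into medium, I could not tell. Drying leaves growth-medium residues on the biomass, and these can make an extract look far more toxic than it otherwise would. Salts are the likely culprit, though that is unproven. In that case I would wash the intact cells twice in isotonic medium, then break them and titrate again.

These algae were never dried, though, and the gradient and changes of DMEM left their growth medium behind before milling. There is no dried-on residue to remove. Making the extracts again with extra washes would cost time and biomass without answering anything new.

I will take the fourfold gap as a real difference between these homogenates under our conditions. For each strain, the top dose will be half its highest tolerated concentration. I will also run both at the lower of those two doses for a direct comparison. The curves already cover the intended eight hours, so I can send the layout today, with medium controls and the usual viability wells.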